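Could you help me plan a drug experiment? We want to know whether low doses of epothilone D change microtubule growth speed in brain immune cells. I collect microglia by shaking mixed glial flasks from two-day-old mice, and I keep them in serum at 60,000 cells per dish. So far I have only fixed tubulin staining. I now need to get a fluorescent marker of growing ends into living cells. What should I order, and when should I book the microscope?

Order single-stranded AAV-DJ with CBh driving an eGFP-tagged plus-tip-binding peptide, and book the microscope for two days after you add it. You may hear that microglia require mRNA, or a specialized capsid and five to seven days. In cultures like yours, this catalogue capsid expresses within two, and a week's wait would overrun your four-day working window after plating.

Seed on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. Give 5 × 10^4 vector genomes per cell. Each dish therefore needs 3 × 10^9 genomes, or 3 µL at 10^12 genomes/mL. Apply drug or vehicle around the imaging session. The signal should be faint and even, which suits speed measurements, so don't add virus just to brighten it.

The supporting evidence comes from one laboratory, and others report mixed results. First try your lot at that dose and threefold either side, count green cells, and keep the lowest dose with trackable comets. Inflammatory markers should not rise detectably, but compare Nos2, Ptgs2 and Il1b by qPCR in untreated, virus-only and LPS-treated dishes.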